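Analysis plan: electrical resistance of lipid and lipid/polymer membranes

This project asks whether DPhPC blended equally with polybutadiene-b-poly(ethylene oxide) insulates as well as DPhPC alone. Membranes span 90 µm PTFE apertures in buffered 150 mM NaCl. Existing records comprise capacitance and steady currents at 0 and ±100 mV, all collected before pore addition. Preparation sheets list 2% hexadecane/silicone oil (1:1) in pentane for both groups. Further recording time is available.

The primary comparison will use new membranes on silicone-free equipment pretreated with 4% v/v hexadecane in pentane. Existing records cannot isolate the polymer's effect, because silicone oil reportedly makes hybrids leak while sparing pure DPhPC. Since that evidence is qualitative, we will cross both compositions with both pretreatments, preparing several independent membranes per combination. After excluding oil plugs by capacitance, we will calculate G = [I(V) − I(0)]/V for each. Elevated conductance restricted to hybrids with silicone oil will be interpreted as pretreatment incompatibility.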